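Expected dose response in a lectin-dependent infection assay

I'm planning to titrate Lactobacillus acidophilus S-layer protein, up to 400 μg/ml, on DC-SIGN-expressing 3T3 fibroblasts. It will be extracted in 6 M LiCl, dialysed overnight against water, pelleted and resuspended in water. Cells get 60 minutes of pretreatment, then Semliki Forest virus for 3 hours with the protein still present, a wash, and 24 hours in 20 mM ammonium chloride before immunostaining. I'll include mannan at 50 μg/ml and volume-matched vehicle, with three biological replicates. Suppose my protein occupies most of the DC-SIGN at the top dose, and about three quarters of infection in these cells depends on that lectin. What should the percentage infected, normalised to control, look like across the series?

Let's split control infection into 75 units that need DC-SIGN and 25 that don't. If blocking tracks occupancy, we get 100 minus 75 times the occupied fraction. The protein stays present during entry, and ammonium chloride then suppresses further rounds, so spread shouldn't blur that relationship.

What do treated wells receive that vehicle wells don't? The added water is matched, but residual lithium isn't. We would need millimolar carryover to worry, and dialysis against ample water, pelleting and dilution into medium should leave us around or below that, for only four hours.

Could the protein itself damage cells and mimic blockade? It would have to disable a sizeable share of them, which is unlikely for a brief exposure to a lactobacillus surface protein, even as aggregates. Scoring the percentage infected also largely cancels simple cell loss, and we can confirm comparable cell counts in the same images.

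So we expect a dose-dependent fall from 100% towards a floor near 25% of control. At 400 μg/ml, 80–90% occupancy gives roughly 33–40%, although multivalent virus binding could shift that somewhat. Mannan should approach the same floor if it blocks fully. We can't locate the midpoint without knowing the binding curve.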